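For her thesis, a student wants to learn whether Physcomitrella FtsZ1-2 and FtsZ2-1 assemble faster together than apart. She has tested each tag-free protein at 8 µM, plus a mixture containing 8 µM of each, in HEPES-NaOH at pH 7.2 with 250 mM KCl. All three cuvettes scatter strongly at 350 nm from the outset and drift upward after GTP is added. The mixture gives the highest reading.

Question 1. Do these traces demonstrate assembly?

They do not, because aggregates scatter too. Both moss isoforms aggregate near neutral pH and at elevated KCl, and sodium from the NaOH inhibits their activity. The high starting signals suggest that they clumped before receiving GTP.

Question 2. What should she change first?

She should replace the buffer, using fresh protein kept alkaline since lysis. A workable assay mixture is 37.5 mM glycine-KOH at pH 10 with 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. She should start reactions with 5 mM GTP at 25 °C and use electron microscopy to establish that filaments require the nucleotide. Support for this recipe is limited, so she should also spin a GTP-free aliquot to check solubility.

Question 3. How can she then compare the isoforms fairly?

Her original mixture held twice as much protein. She should test 7.5 µM of either isoform against 3.75 µM of each combined. A shorter lag would then suggest cooperation at pH 10, although kinetics in the chloroplast could differ.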